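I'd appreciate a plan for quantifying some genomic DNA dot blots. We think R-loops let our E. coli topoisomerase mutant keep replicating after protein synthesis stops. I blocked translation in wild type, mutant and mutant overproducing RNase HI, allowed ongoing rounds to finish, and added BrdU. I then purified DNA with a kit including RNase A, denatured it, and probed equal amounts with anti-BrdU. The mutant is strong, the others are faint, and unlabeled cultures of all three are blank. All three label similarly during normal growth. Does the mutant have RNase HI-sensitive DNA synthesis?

Yes, that is the natural reading, and ordinary densitometry will do.

A strong mutant spot that fades with RNase HI overproduction is ambiguous when the probe is the hybrid antibody S9.6. That antibody also binds double-stranded RNA, which can outlast RNase A and vary between strains just as hybrids do. Such blots need RNase III treatment, with and without RNase H. Your antibody detects BrdU incorporated into DNA, so leftover RNA offers it no target, in agreement with your blank unlabeled samples. You have no need for those digests.

I would proceed as follows.

1. Confirm the DNA concentrations with a DNA-selective fluorescent dye before denaturation, since you are comparing incorporation per amount of DNA.
2. Spot a twofold dilution series of every denatured sample on a single membrane, including the unlabeled controls. Fix and probe as before.
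3. Take an unsaturated image, measure each spot with the same size of circle, and subtract the nearby membrane background.
4. Keep the dilutions over which intensity is proportional to loading. Subtract the matching unlabeled value and divide by the mass spotted.
5. Repeat with at least three independent cultures per strain, keeping the translation block and labeling time constant.
6. Plot every replicate relative to the mutant. Wild type makes a poor denominator if it lies near the detection limit.

If the pattern holds, report that the mutant continues making DNA without protein synthesis and that RNase HI overproduction reduces this activity. Similar labeling during normal growth argues against a simple difference in BrdU uptake. The result supports your model of R-loop-dependent replication. Label the axis as relative BrdU incorporation, and treat the fold changes as approximate.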